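A food analyst would expect wetting dried tea to improve extraction. For tropane alkaloids in citrate-buffered acetonitrile, it lowers the signal, probably because the charged molecules stay in the water layer that is thrown away.

Likewise, a biochemist who spins a partly digested membrane complex through a gradient may keep only the main peak. A heavily labeled fragment, possibly loosened by detergent, can remain near the top and go uncounted. Both workers abandon a fraction that may be rich in their target.

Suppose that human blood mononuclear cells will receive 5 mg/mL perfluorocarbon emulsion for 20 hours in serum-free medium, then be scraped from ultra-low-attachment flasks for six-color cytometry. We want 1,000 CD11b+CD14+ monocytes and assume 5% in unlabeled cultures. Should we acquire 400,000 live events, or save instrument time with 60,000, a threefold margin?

Harvesting also divides a sample, and whatever prefers the abandoned side becomes scarce. Here that side is the plastic, where labeled monocytes may linger, so the shorter run risks collecting too few. They may alternatively be present with their CD14 internalized. Neither cause is established.

Choose 400,000. Limited evidence indicates that labeling can lower the measured monocyte fraction 8- to 17-fold, even with scraping and normal viability. Plan on 5–12% of baseline, at which 60,000 events supply only 150–360 monocytes. The cautious requirement is 1,000 / (0.05 × 0.05). Assess monocyte recovery separately in paired cultures from several donors, then replace the 0.05 allowance with a value just below the lowest labeled-to-unlabeled ratio.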